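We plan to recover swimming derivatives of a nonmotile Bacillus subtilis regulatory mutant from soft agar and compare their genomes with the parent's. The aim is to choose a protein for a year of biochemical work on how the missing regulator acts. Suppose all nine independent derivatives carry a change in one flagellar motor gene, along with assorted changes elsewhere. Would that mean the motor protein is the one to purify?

Soft agar rewards anything that spreads faster, whether or not it repairs your defect. An escaper can therefore carry both a suppressor and an adaptation to the plate. If many genes can supply suppression but one supplies most adaptation, the adaptive gene wins the count. Nine out of nine cannot choose your protein.

In Listeria monocytogenes EGD-e, fliM mutates in both rsbX-deletion escapers and wild-type edge isolates, while the probable suppressors scatter across the SigB pathway. Treat that as a risk to check in Bacillus.

Since adaptation needs no defect, selected wild type can expose it. Take several independent wild-type colonies through identical plates and sequence their edge isolates and parent. Since suppressors can scatter, group the escapers' changes, including large deletions, by pathway. Rank genes hit in both backgrounds lower, but retain them, as a suppressor may help wild type too.

Rebuild the motor allele and the best pathway candidate, singly and together, in the unselected mutant, and put the motor allele into wild type. Purify the protein or proteins whose alleles restore swimming before fresh mutants emerge.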